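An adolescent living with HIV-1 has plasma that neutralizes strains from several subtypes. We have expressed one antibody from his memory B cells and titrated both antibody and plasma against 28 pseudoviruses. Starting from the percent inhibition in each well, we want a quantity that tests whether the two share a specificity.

Suppose only T percent of particles are susceptible to the antibody. At concentration c, with midpoint m and slope h, inhibition is y = T/[1 + (m/c)^h]. When T is below 50, no IC50 exists, even if the specificity matches the plasma's.

Setting y = 20 gives (m/c)^h = (T − 20)/20, so IC20 = m × [20/(T − 20)]^(1/h) for T above 20.

When several plateaus are low, use this panel-wide, within tested concentrations. Because the cutoff is little tested, require irrelevant antibodies to score negative and weak ones narrow. Shared specificity then predicts overlapping sensitivity and IC20 falling as plasma ID50 rises.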